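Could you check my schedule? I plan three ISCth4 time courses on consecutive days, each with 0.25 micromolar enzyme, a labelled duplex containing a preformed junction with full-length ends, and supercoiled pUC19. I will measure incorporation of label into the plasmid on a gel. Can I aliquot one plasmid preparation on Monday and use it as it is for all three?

Whenever a multistep enzyme is given one form of DNA throughout, I ask which step has to work on it. The wrong form can hide real activity. With ISCth4, that happens when the plasmid is a donor whose ends must be joined: Figure-eight junctions are detectable only if it is linearized before the enzyme goes in.

Your duplex supplies the junction ready-made, so no end joining is required. The plasmid is purely a target, and this enzyme integrates much faster into supercoiled targets than linear ones. Keep your schedule. Make three aliquots of the uncut plasmid, and use one each day with the same sampling times.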